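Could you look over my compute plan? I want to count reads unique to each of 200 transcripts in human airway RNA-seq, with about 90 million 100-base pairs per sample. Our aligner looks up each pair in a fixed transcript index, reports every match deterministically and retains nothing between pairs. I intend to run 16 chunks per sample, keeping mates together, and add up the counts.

Chunking is a concern with default HISAT2, where a read's reported placements can depend on the rest of the run and some multimapped reads come out as unique once a sample is divided.

Your aligner carries nothing from one pair to the next. Each pair meets the same index and gets the same matches whichever chunk it lands in, so the boundaries cannot alter its uniqueness. Go ahead with the 16 chunks, make sure every job finishes, and sum the transcript counts as you intended.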